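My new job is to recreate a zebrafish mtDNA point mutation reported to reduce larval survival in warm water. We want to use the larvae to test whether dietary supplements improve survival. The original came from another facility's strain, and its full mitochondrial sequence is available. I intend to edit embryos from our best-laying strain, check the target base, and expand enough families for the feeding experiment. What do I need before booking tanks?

I need evidence that my version of the mutant will actually be heat sensitive. Checking the edited base leaves out everything else the embryos inherit in their mothers' mtDNA.

That can matter enormously. In fruit flies, CoI T300I is lethal at 29 °C with leucine at CoIII 109, yet healthy with proline, and neither variant troubles an otherwise normal fly. I can't infer that this fish allele has such a partner, but our strain's good health doesn't exclude one.

So I'll sequence the entire mitochondrial coding region of our intended mothers and compare it with the original mutant's. If they differ beyond the target, my first try will be females from the original maternal line, or the nearest match I can find. Importing males won't bring in their mtDNA.

If I can't confirm a match, I'll raise a small batch and test warm-water survival against unedited relatives, with the original mutant alongside if available. In that case, I'll book the feeding experiment only after the pilot shows a survival defect for the supplements to improve.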